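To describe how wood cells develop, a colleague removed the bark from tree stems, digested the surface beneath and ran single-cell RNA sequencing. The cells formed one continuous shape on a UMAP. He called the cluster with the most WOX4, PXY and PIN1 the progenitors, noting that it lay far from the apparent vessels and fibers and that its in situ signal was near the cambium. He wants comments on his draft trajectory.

The proposed progenitors could be ray parenchyma, which would reverse that lineage. Most initials come away with the bark, leaving differentiating rays as possibly the strongest source of those markers. Your supporting observations cannot exclude this. Rays pass through young xylem, differ greatly from vessels and fibers, and resemble axial precursors enough midway through development to merge on a UMAP.

The essential revision is to establish the endpoints independently.

1. Laser-microdissect references, preferably from the same internode. Take fibers from transverse sections, and visibly pitted vessels and rays from tangential ones. Use only central rays, since oblique ones at the edges overlap fibers. Collect three replicates per type, each about 1.6 square millimeters of 16-micrometer cryosections, allowing roughly sixfold longer for rays.

2. Correlate every cluster with each reference across the transcriptome. Separately, count genes upregulated in both, using adjusted P below 0.05 and at least twofold enrichment. Accept a label when the two measures agree.

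3. Confirm photosynthesis genes in rays, expansins in vessels, and strong secondary-wall and monolignol expression in fibers. Moderate monolignol expression is normal for rays.

4. Inspect ANT and PEAR1. Their near absence suggests that initials and phloem were lost.

5. Follow each endpoint's upregulated genes backward to seek separate ray and fusiform origins. Meristem genes should peak there, and wall genes should rise toward vessels and fibers. Compare the order with serial tangential sections, using HD-ZIP III only as support.

If references are unobtainable, look for photosynthesis genes in your starting cluster and for staining along rays in tangential sections. With both, call it a putative ray endpoint. If they are unclear, omit the label and arrows.

This approach rests on poplar, and other groups' results are mixed, so verify the problem in your stems before relabeling. The origins remain hypothetical without lineage tracing.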